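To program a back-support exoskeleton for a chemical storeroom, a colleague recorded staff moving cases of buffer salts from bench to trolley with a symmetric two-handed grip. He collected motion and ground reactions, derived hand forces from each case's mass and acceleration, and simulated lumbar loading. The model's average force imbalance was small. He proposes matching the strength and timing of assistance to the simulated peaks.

Most people would likewise start by trusting that small average, but it can hide brief errors. During the first and last quarters of handling, the bench or trolley bears some weight, so simulated peaks tend to drift towards pickup or placement and overshoot by up to about 25%.

He should check whether the maximum vertical pelvis residual, the model's artificial balancing force, exceeds 5% of peak net external force. Before tuning the device, he should verify the peaks using force-measuring handles, especially as evidence across laboratories is mixed.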